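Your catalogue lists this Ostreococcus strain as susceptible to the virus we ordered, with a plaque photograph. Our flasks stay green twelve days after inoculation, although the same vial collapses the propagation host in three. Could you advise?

Since the vial collapses the propagation host in three days, the virus is active. The likeliest explanation is the difference in assay. Our photograph shows lysis on a plate, and some Ostreococcus strains clear in soft agarose yet stay green in liquid, even at high doses. The reason is unsettled, and the propagation host usually lyses either way. Your culture could also have been overtaken by resistant cells, which arise readily, or been too dense or slow growing when inoculated.

One experiment should separate these:

1. Start from a culture that has never been exposed to the virus, and dilute it regularly for a week to keep it exponential. Inoculate at roughly one to five million cells per ml.
2. Use fresh lysate from the propagation host at about 0.1 and 5 infectious units per cell, or 0.1% and 10% by volume if it is untitred. Include an uninfected flask, virus in medium alone and the propagation host.
3. Embed cells from the same starter cultures in medium with 0.15% agarose. Spot 3 µl of the same lysate and tenfold dilutions in duplicate, and read after seven days under the same light and temperature.
4. Measure cell counts or chlorophyll fluorescence in the flasks daily for about fifteen days, since slow lysis or a dip followed by regrowth is easily missed by eye.
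5. Take samples at days 0, 3, 7 and 15, filter them at 0.45 µm and titre them on the propagation host.

Discrete plaques alongside green flasks mean the virus propagates on this strain but visible lysis is assay-dependent. Clearing only in concentrated spots may be killing without replication. If the flask now collapses, growth state or dose was the problem. A dip and recovery with rising virus indicates that resistant cells are taking over, while rising virus without a dip suggests that only a fraction of the cells are productively infected. If there are no plaques, dip or rise, your culture is probably resistant or is not the expected strain. ITS sequencing can reveal a mix-up, though it won't separate very close relatives.

In that case, please send us the strain and virus numbers, delivery dates and growth conditions, so that we can check the record behind the photograph and look into a fresh culture. Test any replacement on arrival in both formats, and keep an unexposed backup handled separately. If you simply need virus meanwhile, continue growing it on the propagation host.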